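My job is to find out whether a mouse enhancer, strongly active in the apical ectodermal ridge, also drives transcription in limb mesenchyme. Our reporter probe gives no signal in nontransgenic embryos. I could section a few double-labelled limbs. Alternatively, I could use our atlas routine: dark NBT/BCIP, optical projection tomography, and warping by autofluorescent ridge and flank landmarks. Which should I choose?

Probe specificity would be most people's first question, but the blank nontransgenics settle it.

What bothers me is looking for something inside a compartment with a rich source pressed against it. Unless the method separates them, the source gets counted too. Pigment clinging to a purified photosynthetic complex looks built in to a spectrometer for that reason.

My adjoining source is the ridge, which dark stain would remove from the autofluorescence image. I'd have guessed that its signal would then be displaced outward, but it's known to land in mesenchyme, probably through faulty landmarks and limited resolution. I could report enhancer activity that doesn't exist.

I'll section, labelling the reporter alongside a mesenchymal marker. If we later want a three-dimensional map, I'll use fluorescent tyramide without glutaraldehyde to reduce the spread. Even that won't reliably separate touching layers, so the mesenchyme claim will rest on sections.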